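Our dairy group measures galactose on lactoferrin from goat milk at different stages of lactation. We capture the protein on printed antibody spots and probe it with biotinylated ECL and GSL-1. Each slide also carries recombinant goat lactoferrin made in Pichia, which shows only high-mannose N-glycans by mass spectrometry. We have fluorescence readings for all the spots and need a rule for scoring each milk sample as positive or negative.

Each reading reflects how much protein was captured and how well the lectin binds anything on it. ECL, GSL-1 and EEL are nominally galactose-specific, yet they can bind yeast protein showing only high-mannose glycans. ECL and GSL-1 can even give it more signal than a galactosylated form, so a Pichia-based cutoff could hide positive milks.

1. Make the negative control from milk lactoferrin itself, because removing the ligand tests what the signal depends on. Use β1-4-galactosidase for ECL, and α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1.
2. Run a mock digest, verify removal by mass spectrometry, and confirm equal capture with an antibody, since lost protein also lowers signal.
3. Set each lectin's cutoff at the mean plus three standard deviations of replicate digested wells. Positives must exceed it and lose signal on digestion.
4. Probe with microvirin, because high-mannose glycans in the milk samples would make their readings ambiguous too.

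Evidence for this unexpected binding is limited and differs between labs. Check your Pichia lot against buffer-only spots with each lectin.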